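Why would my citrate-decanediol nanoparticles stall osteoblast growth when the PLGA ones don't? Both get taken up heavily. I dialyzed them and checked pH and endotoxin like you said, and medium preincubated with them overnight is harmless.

My best bet is decanediol released inside the cells. Citrate polyesters can degrade faster than PLGA, releasing acid and diol in lysosomes, where a fatty diol could disturb membranes. Free decanediol slows osteoblast growth at around 1 mM, and uptake may concentrate it even when the medium is harmless. Alternatively, the soft, carboxyl-rich particles may themselves damage membranes or overload lysosomes.

Fully hydrolyze some particles in NaOH, neutralize, and compare a dilution series with decanediol, 1,8-octanediol, citrate and hydrolyzed PLGA, matching salt and solvent. Toxicity implicates the products, though a negative result can't exclude delivery into lysosomes. Alongside, stain particle-treated cells for galectin-3 puncta to detect lysosomal damage, and confirm the stall by counts or EdU, since metabolic assays can mislead.

Then try size-matched particles made with octanediol, which osteoblasts tolerate better. In α-ketoglutarate polyesters, that swap can turn particles from suppressing differentiation to promoting it. Citrate may differ, so check growth and alkaline phosphatase. If it doesn't help, lower the dose or wash out after four hours, keeping PLGA as your fallback.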